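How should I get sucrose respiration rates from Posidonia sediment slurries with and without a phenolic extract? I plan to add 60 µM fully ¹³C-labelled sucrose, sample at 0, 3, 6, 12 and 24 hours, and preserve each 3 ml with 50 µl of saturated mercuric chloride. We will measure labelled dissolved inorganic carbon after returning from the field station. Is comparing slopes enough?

Respiration cannot release more ¹³C than the consumed sucrose contained. Use that limit, because even your mercury dose may leave cells respiring in storage, and inflated late vials could hide inhibition.

At every sampling, including zero, immediately freeze another 2 ml unpoisoned. Measure its labelled sucrose by GC–MS. Before comparing slopes, drop and report vials whose excess inorganic ¹³C exceeds 12 × (initial − remaining labelled sucrose) beyond combined measurement error. Small failures can still pass.

How often preservation fails is unknown, so first compare fixed, label-spiked slurry water before and after your full storage period.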